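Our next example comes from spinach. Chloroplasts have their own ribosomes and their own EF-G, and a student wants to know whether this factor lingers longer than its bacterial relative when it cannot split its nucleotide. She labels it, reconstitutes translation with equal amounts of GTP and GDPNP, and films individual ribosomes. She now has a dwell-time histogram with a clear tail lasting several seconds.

Have her change the nucleotide ratio and ask whether the tail decays more slowly. She should try GDPNP:GTP at 1:6, 1:1 and 4:1, always with the same total, and also GTP by itself.

Why not trust the histogram she has? Bacterial EF-G seems to escape by dropping GDPNP and picking up GTP without letting go of the ribosome. Plentiful analog keeps refilling the pocket, so stalls become both commoner and several times longer. Her species comparison could really be a comparison of buffers. That mechanism is a kinetic inference, and whether it extends to spinach is for her experiment to test.

She should fit a fast and a slow exponential to each condition by maximum likelihood, sharing no parameters. She also needs minutes of recording, censoring of unfinished events, and a dye that outlasts the stalls roughly tenfold.

If the tail merely gains events, an intrinsic lifetime is reasonable. If its time constant grows too, with uninterrupted fluorescence, exchange is supported, and she must compare species at identical, stated ratios.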